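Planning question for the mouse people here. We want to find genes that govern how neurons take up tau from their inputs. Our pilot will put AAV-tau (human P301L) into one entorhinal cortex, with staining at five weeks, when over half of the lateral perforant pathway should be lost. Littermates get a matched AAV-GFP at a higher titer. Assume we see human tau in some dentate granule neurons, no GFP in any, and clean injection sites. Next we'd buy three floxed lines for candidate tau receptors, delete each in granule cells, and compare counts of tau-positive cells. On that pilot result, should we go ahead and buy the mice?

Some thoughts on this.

What would a tau-positive granule cell tell me? The screen needs it to mean that tau protein left an entorhinal axon and entered that cell. But the stain only shows that human tau is there. The cell could also have received the vector and made its own.

Could virus have leaked from the injection? Clean sites and GFP-negative granule cells make that unlikely. Could the antibody be seeing mouse tau? A human-specific antibody and blank GFP littermates would largely settle that. Could AAV simply cross healthy synapses? Some serotypes can, but the higher-titer control argues against much of that here.

So does GFP exclude vector transfer altogether? I don't think so. It tests transfer from an intact pathway. In the tau mice, over half of the lateral pathway is dying, right beside the granule cell dendrites. AAV can travel along axons, and disintegrating terminals might release particles or genomes that healthy ones retain. A higher GFP titer does not reproduce that damage. I would expect the same pilot result from either protein uptake or injury-dependent vector transfer.

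Would the knockouts sort this out? Not reliably. If the cells make their own tau, deleting a true receptor could do nothing. A deletion that affects viral entry could even look like a hit. I can't say that vector transfer is the likelier explanation, but it is a serious risk and cheap to test.

I would not buy the mice yet. First, I would combine human tau staining with in situ hybridization for vector RNA in the pilot tissue. The injected cortex supplies a positive control, and uninjected tissue sets the background. If the tau-positive granule cells contain the transcript, their counts cannot be read as uptake, and the model needs changing. If they consistently lack it in a sensitive assay, I would place the order.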